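A yeast two-hybrid test is meant to reveal whether two proteins bind, by making growth depend on their meeting. Growth also requires both proteins to last. A partner that the cell destroys quickly can give an empty plate despite being able to bind, probably because too little accumulates.

A plaque test asks whether a phage multiplies in a bacterium. Yet a visible hole in the lawn takes many rounds of spread through agar, and some phages make progeny without managing that. Both tests demand something beyond the activity sought, and overlook whatever falls short.

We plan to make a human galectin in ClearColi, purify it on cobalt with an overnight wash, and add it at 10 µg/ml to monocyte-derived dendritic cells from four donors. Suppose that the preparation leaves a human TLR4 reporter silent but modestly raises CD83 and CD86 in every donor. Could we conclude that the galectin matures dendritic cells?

The purity test here has its own added demand: a stimulant counts only if it uses one receptor. Dendritic cells have many. Like the phage that leaves no plaque, a contaminant acting elsewhere goes unrecorded, and the galectin gets the credit.

The conclusion would therefore be unsafe. Such preparations can carry stimulants, probably lipoproteins acting on TLR2, even after long washing. Polymyxin B resin strongly reduces their activity despite the negative TLR4 result.

1. Bring the protein to 1 mg/ml in PBS, pH 7.4, and save some untreated.
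2. Mix with 200 µl of washed resin per milligram for 8 hours at room temperature. Remove the beads, filter and remeasure.
3. Titrate both samples at matched concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, aiming for buffer-level signal. Unsupplemented reporters may respond weakly, even when they detect synthetic lipopeptides well.
4. Confirm any maturation with mammalian-expressed galectin.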